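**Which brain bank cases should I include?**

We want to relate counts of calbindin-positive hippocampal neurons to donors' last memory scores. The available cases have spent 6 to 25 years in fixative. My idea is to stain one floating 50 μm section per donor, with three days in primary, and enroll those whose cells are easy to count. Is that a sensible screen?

It could throw away good donors. In human brain fixed for years, one incubation leaves some samples pale or stained only at their faces, and more rounds improve this with no need for retrieval or clearing. For each weak case, take a neighboring section through three consecutive 72-hour incubations at 4 °C, making up new primary at your standard dilution every time. Only then wash and add secondary. Compare it with one-round and no-primary sections at matching confocal settings, and enroll the donor if neurons are distinct at both surface and mid-depth.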